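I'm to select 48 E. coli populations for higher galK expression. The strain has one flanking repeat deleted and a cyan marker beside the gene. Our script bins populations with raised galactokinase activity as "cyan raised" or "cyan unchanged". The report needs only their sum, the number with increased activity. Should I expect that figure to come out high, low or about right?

Those bins depend on something accompanying the change of interest, and such readouts miss cases where it doesn't. Young brain organoids can contain a hormone-converting enzyme yet release no detectable product, possibly because they keep or destroy it. My equivalent is a repeat-independent duplication that copies galK without cyan, and so passes for a promoter mutant.

That may well happen. To distort my figure, though, it would have to move a population into or out of the total. Entry depends on the enzyme assay alone, and a hidden amplification merely lands in the other bin.

I expect the sum to be about right. I'll run the script unchanged and add the bins.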